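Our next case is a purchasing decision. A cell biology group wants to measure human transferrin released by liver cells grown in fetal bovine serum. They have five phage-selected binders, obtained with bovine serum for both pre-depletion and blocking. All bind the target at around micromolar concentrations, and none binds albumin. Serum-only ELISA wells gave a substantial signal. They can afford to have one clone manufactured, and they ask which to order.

You may want to order the tightest binder. But the serum used for blocking contains bovine transferrin, and so will every culture sample. A clone that recognises both transferrins could report the medium as secretion, or be swamped by it.

Surely depletion dealt with that? It may not have. Clones can come through depletion and still bind a blocker's homologue as tightly as the target. We have too little evidence to say how often, and a negative albumin result cannot settle it. So the order waits for a measurement.

First, list the blocker's proteins and identify the target's relatives by fold and sequence. Second, compare target and serum-only phage ELISA signals round by round, since that background may be real binding. Third, and most important, obtain purified bovine transferrin and test it before anything else, recording its iron state. Fourth, retain albumin as an unrelated control, adding a charge-matched protein if you have space.

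Fifth, titrate both transferrins in twofold steps from about 0.08 to 10 µM, extending downward if the response saturates. Test the unrelated proteins at the top concentration. Sixth, put the unselected scaffold through the same panel. If it and the unrelated proteins are negative, binding to bovine transferrin suggests a shared epitope. Binding to unrelated proteins points to stickiness.

Seventh, divide each clone's bovine Kd by its human Kd, keeping orientation and fitting model constant. Treat values above the tested range as approximate, and remember that oligomers on crowded surfaces give apparent affinities.

Now you can choose. Reject clones with ratios near one, favour a large ratio with adequate affinity, and confirm it in fresh medium with and without added human transferrin. If none passes, spend the money on reselecting with another blocker and counter-selection against purified bovine transferrin, then measure again.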